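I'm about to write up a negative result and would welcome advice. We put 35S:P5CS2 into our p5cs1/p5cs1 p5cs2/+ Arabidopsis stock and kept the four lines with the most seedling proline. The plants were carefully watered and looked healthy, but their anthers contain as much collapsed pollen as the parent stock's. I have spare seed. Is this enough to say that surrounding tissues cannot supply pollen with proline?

Not yet, because your flowers may have had no extra proline. This transgene can shut down around flowering, even in excellent seedlings, and screening out such lines might leave you empty-handed. Check floral transcript and proline. Unless both remain high, repeat the experiment this way.

1. Resow transgenics, parent stock and wild type. Give half of each 100 mM NaCl (5.84 g/L) twice weekly from first flowering to the end, which can revive floral proline.
2. Confirm that recovery in at least three inflorescence samples per group, since only one group's evidence supports the treatment. Salted transgenics must approach unsalted wild type and clearly beat the salted parent, which controls for salt's effect on native synthesis.
3. Examine flowers formed during salting. Use less salt if wild-type pollen deteriorates, and check by promoter-GUS that expression hasn't moved.
4. Count collapsed grains and measure p5cs2 transmission onto wild-type pistils. Full rescue predicts 50%.

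You may still see no rescue. Before extending that to all surrounding tissues, test a tapetum driver alongside a pollen-specific positive control.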